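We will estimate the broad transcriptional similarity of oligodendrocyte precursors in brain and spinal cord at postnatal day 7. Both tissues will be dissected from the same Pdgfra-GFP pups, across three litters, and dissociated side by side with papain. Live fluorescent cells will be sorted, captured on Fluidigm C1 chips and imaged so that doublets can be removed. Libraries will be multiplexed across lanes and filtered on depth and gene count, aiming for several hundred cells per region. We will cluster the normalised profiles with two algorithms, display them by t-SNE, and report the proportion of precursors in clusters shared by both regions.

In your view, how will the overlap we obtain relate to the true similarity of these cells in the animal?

The main thing to ask is whether anything between the pup and the cluster plot could make different cells look alike, or similar cells look different. Taking both tissues from the same animals, processing them together and multiplexing the libraries removes most of the obvious routes.

Warm papain digestion does induce immediate early and stress genes in both samples, and it strips away processes along with their RNA. To manufacture broad similarity, though, that response would have to overwhelm the cells' identity programmes. It usually involves a limited set of genes, while lineage, cell cycle and differentiation signals remain readable. I would confirm that Fos, Jun and heat shock genes are not defining clusters, but I expect little effect.

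The reporter also captures more than precursors. Vascular and leptomeningeal cells express Pdgfra, and GFP persists in cells that have begun differentiating, which will be commoner in the more advanced cord. Counting all of these could shift the overlap noticeably. However, they separate readily by markers such as Col1a1, or Bmp4 and myelin genes with falling Pdgfra, so they need not distort a proportion calculated among precursors.

Finally, several hundred C1 profiles per region will miss some weakly expressed differences, and cells can share a cluster while differing in Hox genes or other positional markers. That would matter for a claim of identical cells, but a regional difference involving a substantial expression programme should be detectable at this scale.

I would expect your overlap to be a fair reflection of broad transcriptional similarity in the animal, and probably high, with most precursors in shared clusters and the cord contributing more differentiating cells. The exact percentage will depend somewhat on clustering resolution, so take it from the two algorithms, using t-SNE only for display. It will support a common precursor programme while leaving room for subtle regional or functional differences.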